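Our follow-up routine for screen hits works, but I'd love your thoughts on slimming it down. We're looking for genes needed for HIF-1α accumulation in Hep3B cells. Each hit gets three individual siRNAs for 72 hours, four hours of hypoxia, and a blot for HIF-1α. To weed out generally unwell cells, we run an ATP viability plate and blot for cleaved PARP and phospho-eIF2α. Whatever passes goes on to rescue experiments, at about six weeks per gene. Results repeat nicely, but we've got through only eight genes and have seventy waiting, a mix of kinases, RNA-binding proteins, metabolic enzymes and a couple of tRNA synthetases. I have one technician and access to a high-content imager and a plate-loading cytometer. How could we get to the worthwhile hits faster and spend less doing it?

I'd put all seventy through one imaging assay that also measures protein synthesis. HIF-1α must be newly made to accumulate, so modest translation defects can lower it, and even severe ones may pass your three health checks, none of which measures synthesis. The synthetases and some RNA-binding proteins are obvious suspects, but measure each, since equally deep knockdowns can affect translation very differently.

1. Reverse-transfect your three siRNAs separately at about 10 nM in 96-well plates, roughly eight plates for duplicates. Include the eight finished genes, plus non-targeting and HIF1A controls on every plate.
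2. Keep your timings, adding 20 µM OP-puromycin for the last 30 minutes. Add it and fix without reoxygenating, since HIF-1α decays within minutes. Without a hypoxia workstation, label a sister plate.
3. Image nuclear HIF-1α, OP-puromycin and DNA. Cell counts and nuclear morphology can replace the routine health assays.
4. Run a cycloheximide titration to plot HIF-1α against translation. Treat for the full 72 hours and through hypoxia, since brief inhibition doesn't model days of depletion. Replace drug and medium daily, feeding the siRNA wells likewise. Prioritize genes where at least two siRNAs lower HIF-1α well beyond that curve.
5. Retest survivors with 1 mM DMOG and HIF1A qPCR. Restoration by DMOG suggests hydroxylase-dependent degradation, while low mRNA suggests transcription or RNA stability.
6. Confirm the best five to ten by blot and run their rescues in parallel.

Pilot one control plate first to validate the antibody for imaging. I'd skip the cytometer because harvesting reoxygenates cells. Triage should take about as long as one rescue does now.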